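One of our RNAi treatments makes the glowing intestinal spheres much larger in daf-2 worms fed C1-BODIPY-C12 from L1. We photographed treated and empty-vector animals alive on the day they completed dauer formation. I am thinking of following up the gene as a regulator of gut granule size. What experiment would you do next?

Larvae eat the dye while stockpiling triglyceride, then carry the label into dauer. At your time point, bright spheres in daf-2 animals are usually lipid droplets, so your gene may affect fat storage. Reading them as gut granules borrows a rule from late non-dauer larvae. Next, repeat both treatments in daf-2 and in daf-2; glo-4, which lacks those granules, imaging all groups identically at dauer day 0. If the enlarged spheres survive granule removal, pursue droplet size. If they disappear, pursue granules and assess fat separately after fixation.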